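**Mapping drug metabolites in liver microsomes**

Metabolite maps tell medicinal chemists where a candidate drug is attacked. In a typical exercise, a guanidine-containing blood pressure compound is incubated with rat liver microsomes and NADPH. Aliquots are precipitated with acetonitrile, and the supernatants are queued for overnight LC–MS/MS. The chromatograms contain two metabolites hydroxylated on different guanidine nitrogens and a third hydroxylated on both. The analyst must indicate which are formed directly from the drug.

Connecting every singly oxidized metabolite to the parent assumes that hydroxyl groups are only ever added. Dihydroxyarginine, however, can lose one without enzyme, and other dihydroxyguanidines may do likewise while awaiting injection. Incubations lacking microsomes or NADPH miss this because they never generate the fragile metabolite. The evidence from arginine is narrow, so each drug needs its own test.

Prepare a new supernatant with an internal standard and inject it at once. Hold it at room temperature and repeat the injection after a few hours, a day and a week, following each isomer through fragments confirmed with standards. A metabolite that builds up while the dihydroxy compound drains away has a chemical source.

Where responses are calibrated, obtain k from the dihydroxy decay, D(t) = D₀exp(−kt), and f from the ratio of isomer gained to D lost. The quantity f·k·∫D dt, covering incubation and queue time, approximates the contribution of breakdown, provided decay is similar before quenching. Keep a direct arrow when independent evidence supports it, such as appearance ahead of D. If D is stable throughout incubation and handling, the conventional map stands.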